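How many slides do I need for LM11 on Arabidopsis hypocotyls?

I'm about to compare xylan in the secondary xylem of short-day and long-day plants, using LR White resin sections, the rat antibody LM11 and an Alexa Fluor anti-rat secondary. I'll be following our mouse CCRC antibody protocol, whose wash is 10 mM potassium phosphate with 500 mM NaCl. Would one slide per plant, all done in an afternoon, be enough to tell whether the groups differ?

Best answer: Sort out the wash before counting slides. Rat LM and JIM antibodies bind less consistently to Arabidopsis LR White sections when it contains 500 mM NaCl, so slide-to-slide variation could look like a day-length effect. A buffer that suits CCRC antibodies isn't thereby validated for LM11.

Keep your 10 mM potassium phosphate, at pH 7.2, but use 100 mM NaCl (5.84 g/L) for the washes and the secondary dilution. LM11 labels interpretably in that, though I can't promise how much steadier it will be.

If you would prefer to keep the old wash, test it first. Put adjacent sections of known positive xylem on about three slides per salt level, with matching antibody lots, dilutions, incubations and exposure. Add no-primary controls to both, as background may rise in low salt. Run it on two days, since one afternoon can miss an occasional failure.

If both always work, keep yours. If both fail, check the antibodies and tissue preparation. If 100 mM gives better specific signal, process both plant groups together in that.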